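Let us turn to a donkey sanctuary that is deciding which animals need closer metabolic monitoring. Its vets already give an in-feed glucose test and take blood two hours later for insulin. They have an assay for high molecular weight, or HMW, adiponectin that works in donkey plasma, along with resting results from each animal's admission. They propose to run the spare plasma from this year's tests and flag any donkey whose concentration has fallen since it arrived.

Think about what the meal might do to that comparison. In horses and ponies, this test raises HMW adiponectin within two hours, often by a fifth to a half, although total adiponectin seems unaffected. If donkeys respond similarly, an animal whose resting level has dropped could be lifted back to its admission value and escape notice.

We cannot assume that the effect is the same in donkeys, but the precaution costs just one extra draw. Remove hay and concentrates for at least three hours, take the adiponectin sample immediately before the glucose meal, and return at two hours for insulin and glucose. Compare only the pre-meal result with admission, having checked that feeding conditions matched.

To learn whether donkeys do respond, assay both of the day's samples, subtract pre-meal from two-hour values, and apply a Wilcoxon signed-rank test. Then set the typical difference beside the decline you hope to detect. And resist borrowing a correction factor from horses. Even among horses, the response is too uneven for one to work.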